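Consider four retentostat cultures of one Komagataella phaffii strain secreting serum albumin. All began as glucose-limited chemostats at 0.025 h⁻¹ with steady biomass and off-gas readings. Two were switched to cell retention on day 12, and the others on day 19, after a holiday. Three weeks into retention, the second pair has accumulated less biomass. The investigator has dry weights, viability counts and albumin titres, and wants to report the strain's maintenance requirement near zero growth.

The customary treatment is to average all four runs because each exceeded five volume changes, but that rule concerns medium washout and does not guarantee equal adaptation to scarcer glucose. Under these conditions, roughly another week in the chemostat can nearly double subsequent maintenance and reduce viability and biomass yield, even with too few added generations for mutants to plausibly take over.

First multiply dilution rate by chemostat hours. The pairs received 7.2 and 11.4 volume changes and must be analyzed separately. Fit each biomass curve for maintenance, mS, using qS = μ/YXS + mS + qP/YPS, which divides glucose uptake among growth, maintenance and production. Express rates per viable biomass and allow for death, since dead cells are retained too. Report each estimate with its chemostat duration, and check the later pair for filter leakage and feed errors.

In future runs, confirm steady state and switch at about seven volume changes, postponing inoculation around holidays. The evidence is limited to one strain and sets no threshold, so any wider window needs replicated runs at different durations.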